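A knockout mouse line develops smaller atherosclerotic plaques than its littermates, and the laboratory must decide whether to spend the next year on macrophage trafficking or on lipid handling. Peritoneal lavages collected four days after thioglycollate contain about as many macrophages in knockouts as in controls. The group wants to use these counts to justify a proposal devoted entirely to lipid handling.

A late macrophage count reflects both arrivals and losses. Near steady state, N = influx/k, where k is the per-cell loss rate. Poor motility could plausibly halve both terms and preserve N, so trafficking remains a candidate.

To separate the terms, provoke departure. On day 4, give each genotype intraperitoneal lipopolysaccharide (LPS) or vehicle, and count macrophages four hours later. The LPS/vehicle ratio estimates the fraction retained, and a higher knockout ratio suggests impaired exit. Run a transwell assay regardless. Drop trafficking only if both assays show equivalence within preset margins.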